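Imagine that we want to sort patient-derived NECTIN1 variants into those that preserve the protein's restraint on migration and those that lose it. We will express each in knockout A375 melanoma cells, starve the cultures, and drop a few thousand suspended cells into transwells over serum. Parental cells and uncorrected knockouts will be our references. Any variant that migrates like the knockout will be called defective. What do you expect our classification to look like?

Each count comes from cells crossing a membrane, and how readily they cross depends on how we plated them as well as on their genes. Starved A375 cells with normal NECTIN1 migrate about as much as knockouts when they are scattered or meet the gradient straight away. That is probably because they have no adherens junctions under those conditions.

Now follow that through to our classification. The two references will nearly coincide. A perfectly functional variant will resemble the knockout, and our rule could label the whole collection defective.

So we must separate the references first. Put 40,000 cells on each 6.5 mm insert with 8 µm pores. Give them 12 hours there with no serum, insulin or IGF1, and only then move them over serum for 6 hours. At the move, check spare inserts for viability, parental junctions and cells that crossed early. Parental cells should now migrate less than knockouts.

Include a wild-type NECTIN1 rescue as well, and begin classifying variants once both it and the parental cells fall clearly below the knockout.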